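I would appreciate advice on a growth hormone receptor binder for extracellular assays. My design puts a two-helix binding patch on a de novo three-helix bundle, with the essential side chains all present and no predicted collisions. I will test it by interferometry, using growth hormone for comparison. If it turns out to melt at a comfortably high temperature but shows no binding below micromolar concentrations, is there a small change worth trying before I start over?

Binding in a stable graft can depend strongly on a crosslink nowhere near the interface. Even in a three-helix design melting near 70°C, one distant disulfide can improve apparent affinity over tenfold, reaching nanomolar binding and beating pairs next to the motif. Modifying only the patch's surroundings would miss it. The evidence covers a single far-end pair, so let several locations compete.

Make a handful of variants, each with one cysteine pair at bonding distance and no loss of receptor contacts. Put some near the patch and some midway along the bundle. Be sure that one uses only scaffold residues to connect the far ends of the two patch-bearing helices.

Purify the monomers, verify them on a non-reducing gel, and titrate each against the receptor alongside your parent and growth hormone. A failed hormone control means the assay needs fixing. If all the variants stay weak, establish that their disulfides formed before changing sites or redesigning. Otherwise, check the winner in solution, rerank there if its gain disappears, and keep the tightest.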